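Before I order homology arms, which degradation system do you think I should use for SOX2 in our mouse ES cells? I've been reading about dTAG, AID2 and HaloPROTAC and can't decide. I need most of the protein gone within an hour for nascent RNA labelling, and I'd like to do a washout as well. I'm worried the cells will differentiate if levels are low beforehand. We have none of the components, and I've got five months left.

I'd use dTAG. It needs only one editing step, has little basal degradation, and has been used to deplete SOX2 in mouse ES cells on your timescale. Its weakness is slow washout. If recovery within hours is essential, choose AID2 with 1 µM 5-Ph-IAA, allowing another four to six weeks to install OsTIR1(F74G). HaloPROTAC is usually too slow.

1. Order 500 to 800 bp arms around the stop codon to insert a linker, FKBP12(F36V) and 2xHA, disrupting the guide site. The same arms will work for AID2.

2. Keep two or three homozygous clones. Compare untreated SOX2, NANOG and colony morphology with the parent, since any tag can lower protein levels. Growing them in 2i/LIF helps limit differentiation.

3. Test 100 and 500 nM dTAG-13 or dTAGV-1 at 0, 15, 30, 60 and 120 minutes, blotting for SOX2 itself. Label RNA at the earliest point with about 90% loss.

4. For washout, use the lowest effective dose, wash three times with warm medium, and follow recovery for 24 hours.

Expect validated clones in eight to ten weeks. Request a published SOX2 dTAG line today too, as that could save you most of that time.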